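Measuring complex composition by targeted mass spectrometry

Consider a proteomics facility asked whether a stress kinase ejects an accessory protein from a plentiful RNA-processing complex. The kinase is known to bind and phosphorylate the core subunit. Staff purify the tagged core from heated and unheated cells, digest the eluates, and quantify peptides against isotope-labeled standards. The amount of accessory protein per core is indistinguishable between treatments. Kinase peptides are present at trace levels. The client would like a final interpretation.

A mass spectrometer reports the average composition of whatever was purified. With the core as the handle, that average covers the entire cellular population. When a fraction f is kinase-bound and a proportion d of it sheds the accessory protein, the average declines by about f × d. For f = 0.01 and d = 0.6, the decline is 0.6%, well below ordinary variation between preparations.

The decisive improvement is to purify the kinase and quantify the subunits accompanying it.

First, select a tag or antibody that captures the kinase regardless of activation, and verify that the core stays attached in a buffer containing phosphatase inhibitors. Very transient contacts cannot be studied this way.

Second, estimate f as the fractional recovery of core divided by the fractional recovery of kinase. Dissociation during washing biases this downward. Scale up until both subunits are quantifiable, which may take milligrams of extract.

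Third, purify from both treatments, with mock purifications for background and input samples to check abundance. Measure several peptides each from kinase, core and accessory protein. Avoid peptides containing regulated phosphorylation sites, since modification would mimic protein loss.

Fourth, compute accessory/core and core/kinase. Composition has changed when the former decreases and the latter is stable. A proportional decrease in both subunits indicates reduced binding.

Finally, test dependence on catalysis with an inhibitor, and deplete the core to confirm that it bridges the accessory protein to the kinase. A parallel core purification shows whether altered complexes accumulate after release. Functional assays suffer the same dilution and should include the kinase eluate.

This design rests chiefly on semiquantitative immunoblotting of Akt from a single laboratory, so each new application needs these checks. It cannot by itself distinguish ejection from selective binding to incomplete complexes, or show how much the bound population matters to the cell.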